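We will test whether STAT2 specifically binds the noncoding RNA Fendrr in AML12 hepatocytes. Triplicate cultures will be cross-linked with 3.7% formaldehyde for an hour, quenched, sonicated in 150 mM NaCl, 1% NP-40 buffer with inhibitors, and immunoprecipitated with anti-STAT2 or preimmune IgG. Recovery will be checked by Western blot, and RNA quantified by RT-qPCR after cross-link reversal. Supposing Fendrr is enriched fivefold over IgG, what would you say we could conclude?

You could conclude that Fendrr is recovered with cross-linked STAT2-containing material, but not that STAT2 binds it specifically or directly.

An hour in 3.7% formaldehyde is far heavier fixation than the usual 0.1–1% for about ten minutes. It can join proteins, chromatin and bystander RNAs into large networks that mild detergent will not separate. Anti-STAT2 would pull these down while IgG would not, so unrelated RNAs could also be enriched fivefold. The Western blot confirms only protein recovery.

Measure several unrelated RNAs of similar abundance and localisation in the same samples, as percentages of input, and repeat with lighter fixation. Fendrr must clearly exceed them to support specificity. Direct binding would require UV cross-linking or purified components.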